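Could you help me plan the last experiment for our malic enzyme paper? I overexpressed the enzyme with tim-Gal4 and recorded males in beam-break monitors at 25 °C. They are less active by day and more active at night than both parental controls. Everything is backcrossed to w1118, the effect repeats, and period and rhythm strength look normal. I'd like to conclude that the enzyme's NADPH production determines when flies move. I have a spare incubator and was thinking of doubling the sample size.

Use the incubator to compare your enzyme with unrelated proteins. Driving even β-galactosidase or luciferase with tim-Gal4 can redistribute activity while sparing period and rhythm strength, and this could account for your whole effect. Your parental controls make no Gal4-driven protein, so more flies, repeats and backcrossing cannot settle the matter.

1. Cross tim-Gal4 to UAS lines for your enzyme, lacZ, luciferase and a catalytically impaired enzyme. Match background and copy number, plus vector and insertion site if possible.
2. Outcross the driver and each of the four UAS lines to w1118, giving nine genotypes altogether.
3. Record about 32 males per genotype simultaneously, for five days in light-dark and at least four in constant darkness.
4. Calculate (D − N)/(D + N) for every fly, where D and N are mean day and night activity. Treat the two lighting conditions separately, using subjective day and night in darkness. Also plot D and N to see which changes.
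5. Compare the lacZ and luciferase flies with their own parental controls. This estimates the direction and size of the nonspecific shift in your hands, for which there is no universal value.
6. Make the decisive comparison by ANOVA with Tukey's test. Your enzyme must differ consistently from both unrelated proteins as well as its parental controls. Check that differences among the UAS-only lines do not explain the pattern.
7. Measure wild-type and mutant protein levels. Credit catalysis only if the two give different behavior at comparable abundance. The mutant cannot stand in for lacZ and luciferase, since a shared phenotype might reflect residual activity, binding or expression burden.

If the unrelated proteins reproduce your shift, report no evidence of a specific effect. Until they have been run, the manuscript should describe a shift of unresolved specificity and leave out the NADPH conclusion.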